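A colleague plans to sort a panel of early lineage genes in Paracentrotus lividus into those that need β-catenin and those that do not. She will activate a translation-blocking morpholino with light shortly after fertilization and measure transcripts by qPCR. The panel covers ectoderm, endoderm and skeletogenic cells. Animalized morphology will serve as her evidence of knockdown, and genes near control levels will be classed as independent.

This plan is likely to misclassify the skeletogenic genes. They depend on β-catenin, yet release only 20 minutes after fertilization leaves their transcripts within twofold of controls. Most such embryos are still animalized, so her quality check would pass without warning her.

The essential revision is to inject plain morpholino into unfertilized eggs, which does remove skeletogenic expression. She should compare that group with her light-activated group and with controls, including embryos given light alone and injection alone.

Her evidence of an adequate block should be the loss of both *tbr* and *foxA*. The second marker is insufficient by itself because it also disappears after release at 4 hours. She should sample two stages, such as 10 and 15 hours at 18°C, and add in situ hybridization to catch altered patterns that qPCR overlooks.

The sorting should then rest on the early group. Genes lost there are dependent, and only those keeping both their level and their pattern belong in the independent class.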